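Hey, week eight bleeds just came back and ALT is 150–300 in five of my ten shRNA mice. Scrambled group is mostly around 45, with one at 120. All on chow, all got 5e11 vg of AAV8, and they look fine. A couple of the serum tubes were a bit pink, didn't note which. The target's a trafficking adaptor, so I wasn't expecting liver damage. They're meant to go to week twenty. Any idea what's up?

My best bet is toxicity from the shRNA itself. In order, I'd consider these causes:

1. The hairpin is overloading the microRNA machinery or hitting other transcripts, especially if it's U6 driven at 5e11 vg. Scrambled doesn't rule this out, since toxicity varies by sequence. The fix is about 1e11 vg or a new hairpin in a TBG-driven miR-30 backbone.
2. Losing the adaptor really injures hepatocytes. A second hairpin would reproduce that, and an shRNA-resistant cDNA would rescue it.
3. Hemolysis inflated some readings. That might explain the 120, but two pink tubes can't explain five high values.

Rebleed everyone this week, volume limits permitting, for ALT, AST and bilirubin, and note any pink tubes. Tell your vet, weigh twice weekly and agree on stopping criteria, such as jaundice or 15% weight loss.

If ALT stays high, take two or three affected mice and two controls for H&E, Ki67, knockdown, vector genomes and miR-122 targets such as Aldoa. Raised targets point to overload. Check knockdown even if ALT settles, because regenerating liver loses AAV and recovery can mean the knockdown has gone.

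If knockdown holds and ALT falls, continue to week twenty with bleeds every two to four weeks. Otherwise, I'd restart with two miR-30 hairpins, so start cloning now.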